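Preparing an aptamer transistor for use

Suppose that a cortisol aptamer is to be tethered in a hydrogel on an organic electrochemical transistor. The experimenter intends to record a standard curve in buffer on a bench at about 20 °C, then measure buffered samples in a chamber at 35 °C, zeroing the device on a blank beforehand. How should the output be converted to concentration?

The standards and samples are fifteen degrees apart. Over that interval, cortisol can switch from lowering such a sensor's output to raising it. In between, the aptamer can give no signal while still binding in solution. The pattern depends on the sequence. My own suspicion is that warming alters the unbound fold, so that binding extends a DNA layer it would otherwise compact. The blank changes little with temperature, and zeroing neither reveals nor corrects the error.

Before converting anything, test one device at 20 °C and at the chamber's lowest, usual and highest temperatures. At each, measure a blank, a mid-range dose and a near-saturating dose in triplicate, and subtract the response of a nonbinding strand. The middle dose exposes shifts in affinity that the high dose can hide.

A single curve serves only if both doses keep their sign and size throughout. If either changes, start by keeping the aptamer and fixing its temperature. In this case, provided it responds clearly at 35 °C in either direction, hold it there and run the standards inside the chamber.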